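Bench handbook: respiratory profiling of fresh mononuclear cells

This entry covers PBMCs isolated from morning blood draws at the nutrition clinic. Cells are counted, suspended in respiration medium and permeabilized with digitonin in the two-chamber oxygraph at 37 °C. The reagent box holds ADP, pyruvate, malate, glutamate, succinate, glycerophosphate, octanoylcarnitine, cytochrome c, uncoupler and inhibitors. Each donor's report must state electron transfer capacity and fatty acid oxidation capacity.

1. Keep octanoylcarnitine out of the left chamber. At 0.5 mM it can reduce uncoupled PBMC respiration, so loading every available fuel risks understating capacity. Support for this is limited to individual traces, which you can check by comparing a late injection with vehicle.

2. Give that chamber pyruvate, malate, ADP, glutamate and succinate, then titrate uncoupler. Report the peak plateau as electron transfer capacity. Retitrate after any further substrate, because the optimum can move.

3. Give the right chamber ADP and 0.1 mM malate, and record the flux. This establishes the background without added fat.

4. Add 0.5 mM octanoylcarnitine on the right, then cytochrome c. Report the increase over background as fatty acid oxidation. Early addition under coupled conditions remains usable.

5. Bring both sides to an uncoupled state with succinate, glycerophosphate and rotenone. A mismatch may mean too little uncoupler. A match cannot rule out NADH pathway inhibition, since rotenone blocks that route.

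6. Finish with antimycin A, and deduct the remaining flux from electron transfer capacity to remove residual oxygen consumption.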